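When marrow from a knockout mouse makes extra bone-resorbing cells in culture, it is tempting to conclude that the gene acts inside them. Deleting it after isolation may nevertheless do nothing. The mutant body possibly conditioned the precursors before harvest.

Likewise, glucocorticoids seem unable to stimulate division in rat insulin-producing cells first kept for a week without serum, though earlier dosing works. The reason is unknown. Both results get credited to the factor under test when they depend on what came before.

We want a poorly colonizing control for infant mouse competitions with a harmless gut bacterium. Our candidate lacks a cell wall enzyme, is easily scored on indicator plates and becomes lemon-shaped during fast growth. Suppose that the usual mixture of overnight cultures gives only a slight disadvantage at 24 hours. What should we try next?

This verdict, too, would rest on one prior history, whose effects can survive into the assay. The overnight tube is the counterpart of the mutant body or the week's delay. Certain shape mutants appear normal once growth stops, and inocula taken then can conceal a large defect, so a useful control might be discarded. How often this happens is unknown.

Before changing mutants, change the growth phase. Examine the candidate's shape in both phases, then run exponential and stationary competitions side by side, with wild type matched in phase and viable doses equal. Correct outputs for plated inputs, and compete the same mixtures in broth to reveal handling costs. If only exponential inocula colonize poorly, write that phase into the control's protocol.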